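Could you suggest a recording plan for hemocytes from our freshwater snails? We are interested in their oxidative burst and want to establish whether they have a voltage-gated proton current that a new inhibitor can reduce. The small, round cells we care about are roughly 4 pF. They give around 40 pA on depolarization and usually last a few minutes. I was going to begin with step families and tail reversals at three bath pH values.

I would build the identification on pH-dependent gating. At 40 pA, residual leak can shift tail reversal well toward zero and make a real proton current look unselective.

Borrow this starting protocol from mouse myeloid cells, adjusting osmolarity for snails. Its voltages and pharmacology need checking in your species.

Use strong buffers and impermeant ions, with pH 6.2 inside and 7.4 outside. From a −80 mV hold, deliver two-second ramps spanning −60 to +150 mV, 10–15 seconds apart. Fit a line to each trace between −60 and −30 mV, subtract it, and measure near +145 mV. If channels already open within that window, move the fit and ramp start more negative.

Lower bath pH to 6.4, 6.2 and 5.7, then restore it. Look for reversible current loss and a threshold rise near 40 mV per unit. Accept stable cells that respond and clearly exceed subtraction error.

Compare your inhibitor's remaining fraction with time-matched vehicle, remembering that gating changes can mimic block. Apply 200 µM ClGBI last, as supporting evidence only. Use steps and tails wherever larger hemocytes permit.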